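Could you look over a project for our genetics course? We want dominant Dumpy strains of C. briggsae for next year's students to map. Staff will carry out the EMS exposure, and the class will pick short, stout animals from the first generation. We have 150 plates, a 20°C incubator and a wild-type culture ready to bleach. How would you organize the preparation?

Have your staff mutagenize synchronized L2 larvae. The usual late L4s or young adults can pass on EMS damage that has not yet become a mutation. If it converts several divisions into the embryo, a student may find a Dumpy worm whose germline is normal. Younger parents allow that conversion during their own germline growth, and the lag keeps batches of duplicate mutants surprisingly small.

Let the bleached eggs hatch unfed overnight, then add food. Rehearse beforehand to find when pumping stops for the first molt, and schedule exposure shortly after it restarts. Spread the treated worms across your 150 plates.

Ask students to search on successive days and move several candidates per positive plate onto individual plates, as some will be sterile. Keep one transmitting line from each original plate. Heterozygotes should produce roughly three-quarters Dumpy offspring.

Have the class calculate what fraction of fertile picks transmit, and go younger next time if it is low. That check matters because the supporting evidence is sparse and comes from C. elegans.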